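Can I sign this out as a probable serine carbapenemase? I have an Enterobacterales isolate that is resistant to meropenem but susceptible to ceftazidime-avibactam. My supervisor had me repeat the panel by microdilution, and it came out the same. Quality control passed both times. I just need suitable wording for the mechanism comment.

Write "KPC, OXA-48-like, or ESBL/AmpC with porin loss favored; metallo-β-lactamase less likely, not excluded." Some working metalloenzymes go unnoticed by both your methods, probably because ordinary broth is low in zinc, though that evidence is thin. How often carriers look susceptible differs from place to place, so whatever the organism, get an NDM/VIM/IMP PCR or lateral flow result before treatment. If it is positive, warn the clinicians that the MIC is unreliable. Then run EDTA-modified carbapenem inactivation before faulting the broth, because PCR can also detect genes that no longer work.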